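To test how osmolarity affects lymphatic pumping, physiologists bathe isolated vessels in varying amounts of a supposedly inactive sugar alcohol. Sorbitol, however, slows contractions in its own right, possibly by being metabolised. Whatever is added in bulk to set a condition can exert effects that are then blamed on that condition.

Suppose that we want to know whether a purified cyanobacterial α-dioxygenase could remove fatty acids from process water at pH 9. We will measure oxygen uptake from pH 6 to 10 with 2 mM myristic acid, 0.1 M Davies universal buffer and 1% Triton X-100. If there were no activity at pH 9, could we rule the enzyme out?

This plan also sets a condition with a bulk additive whose own effects go untested.

| Role | Vessels | Enzyme |
|---|---|---|
| Condition | Osmolarity | pH |
| Additive | Sorbitol | Buffer mixture |
| Depressed reading | Contraction rate | Oxygen uptake |

A zero could therefore make us discard a useful catalyst. α-Dioxygenases can be strongly inhibited by phosphate and some sulfonate buffers, through an unknown mechanism, and a universal mixture can erase the alkaline part of a broad profile.

Measure the profile in separate 0.1 M buffers, with acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. At pH 9, run Tris, glycine and the mixture side by side. Activity in either single buffer would show that this pH alone is no reason to reject the enzyme.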